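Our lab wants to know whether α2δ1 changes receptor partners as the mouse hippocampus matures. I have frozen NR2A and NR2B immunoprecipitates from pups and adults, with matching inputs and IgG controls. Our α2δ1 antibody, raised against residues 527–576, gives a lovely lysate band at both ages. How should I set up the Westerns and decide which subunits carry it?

Before thawing anything, obtain an α2 N-terminal antibody as your main probe and a δ1 antibody for confirmation. Run each reduced sample on three blots, one per antibody, alongside its controls. Score association when the two new probes repeatedly beat IgG. Score a negative only when all three fail despite good bait capture. A lovely lysate band does not show that receptor-bound α2δ1 is visible: the internal antibody can overlook one partner's pool, perhaps through different glycosylation, making shared binding look NR2A-specific. Support for this is thin, so check whether your internal-to-N-terminal signal ratio varies between baits.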